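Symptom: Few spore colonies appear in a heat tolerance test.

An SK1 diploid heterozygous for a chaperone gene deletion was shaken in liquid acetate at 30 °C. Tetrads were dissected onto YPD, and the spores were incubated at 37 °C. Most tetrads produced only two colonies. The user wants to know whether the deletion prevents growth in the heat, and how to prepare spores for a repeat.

Likely cause: Two survivors per tetrad suggest a single segregating locus that prevents germination or growth under these conditions.

What to rule out: Check which stage was hot. When meiosis itself runs near the strain's upper limit, around 37 °C for SK1, liquid acetate can yield hardly any asci, and sporulating on acetate agar is the first remedy. These cells sporulated at 30 °C and met the heat only as finished spores. The flask is therefore not at fault, and the ordinary genetic reading applies.

Action: Prepare the repeat in liquid at 30 °C exactly as before. Dissect about 24 tetrads for growth at 30 °C and another 24 for growth at 37 °C, then score the deletion marker in every colony.

Interpretation: If all four spores generally grow at 30 °C, but only those without the deletion grow at 37 °C, heat sensitivity tracks with the deletion. Restreak deletion colonies from the cooler plate at 37 °C to separate a growth defect from a germination defect. If deletion spores fail at both temperatures, the defect is not specific to heat.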